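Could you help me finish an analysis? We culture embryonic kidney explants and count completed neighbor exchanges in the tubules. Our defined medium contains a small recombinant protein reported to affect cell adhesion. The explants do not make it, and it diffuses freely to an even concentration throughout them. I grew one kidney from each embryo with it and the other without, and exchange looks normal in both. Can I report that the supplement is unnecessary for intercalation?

Counts like yours arise from contests between junctions, in which one contact shrinks and another takes its place. When a membrane-bound adhesion protein influences those contests, removing it everywhere can preserve the balance between neighbors and look harmless. In that case you would need mosaics, scored by the positions of the deficient cells.

Your protein comes only from the medium and reaches every cell equally. No cell has its own supply to lose, so withdrawal from the whole explant is the right test, and you can analyze it as usual.

1. Mask the treatment labels and score both kidneys over the same time window.
2. For each explant, divide completed exchanges by cell groups tracked.
3. Subtract the supplemented value from the unsupplemented value for each embryo.
4. Report the mean paired difference and its confidence interval, using embryos as replicates.

Make sure the unsupplemented kidneys had no exposure during dissection. If the interval excludes a reduction large enough to matter, report that the supplement is unnecessary for intercalation under your culture conditions.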